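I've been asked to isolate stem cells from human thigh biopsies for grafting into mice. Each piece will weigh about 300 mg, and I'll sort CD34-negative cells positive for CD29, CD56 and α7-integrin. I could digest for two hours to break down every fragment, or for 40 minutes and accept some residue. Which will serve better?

Either way, the cells are alive while their surroundings come apart, and a longer ordeal gives them longer to react. Cartilage cells fill with stress proteins during overnight release, which is why protein analysts fix the tissue first. I need mine living, though, and two hours might release more cells while leaving fewer useful ones. I would then blame the biopsy.

In mouse muscle stem cells, digestion triggers p38 and JNK and cuts survival and engraftment without any culture. The human evidence is thin, so I'll check live yield against a DMSO-only portion digested equally long. I'll choose 40 minutes, moving freed cells to ice halfway. Both kinases will be inhibited from harvest through sorting, with 10 µM SB202190 and 2.5 µM SP600125, diluted tenfold for transport and washes.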